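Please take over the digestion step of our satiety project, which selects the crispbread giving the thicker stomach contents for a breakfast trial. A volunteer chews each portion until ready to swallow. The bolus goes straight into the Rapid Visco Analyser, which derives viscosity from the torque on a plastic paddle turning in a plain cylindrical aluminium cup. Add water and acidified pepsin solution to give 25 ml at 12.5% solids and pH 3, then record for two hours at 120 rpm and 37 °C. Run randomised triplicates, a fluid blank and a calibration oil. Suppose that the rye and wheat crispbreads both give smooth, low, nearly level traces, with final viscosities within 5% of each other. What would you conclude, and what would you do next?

Taken at face value, those traces say the breads thicken stomach contents equally. Yet torque only reports a sample's viscosity if that sample is being sheared between paddle and wall. This instrument normally receives powder dispersed in water, and we are giving it a lump that chewing and saliva have made cohesive.

Could salivary amylase simply have thinned both breads? It acts during chewing, but is largely inactivated at pH 3, and it would not digest the arabinoxylans that I know tend to make rye extracts viscous. Continued action inside the bolus would itself imply poor mixing with acid. An instrument fault should show up with the oil. Two thin suspensions near the detection floor remain possible, so closeness to the fluid blank matters.

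The shape is what bothers me, though. A lump breaking up should give early spikes, followed by drift as particles hydrate and polymers dissolve. We have about three grams of solids supposedly going through all that, and the trace is smooth and level throughout.

What would produce that? The cup has no baffles to catch a bolus and tear it apart. It could lodge on the paddle and ride round intact, leaving only watery pepsin solution sheared against the wall. Both breads would then read low, steady and alike. Triplicates would repeat the artefact, and neither blank nor oil would expose it, since neither contains a lump. I think this is the likeliest explanation, although the traces alone cannot prove it.

I would conclude nothing yet about which bread is thicker, or about their equivalence. Next I would rerun one bolus of each, stop after a few minutes and lift the paddle to see where the bread is. If it is still clumped, I would repeat the comparison with every bolus gently dispersed in the acidified fluid by one fixed procedure before loading. If it is already evenly suspended, the result stands as no difference this instrument can resolve, and gives no grounds for choosing either bread for the breakfast trial.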